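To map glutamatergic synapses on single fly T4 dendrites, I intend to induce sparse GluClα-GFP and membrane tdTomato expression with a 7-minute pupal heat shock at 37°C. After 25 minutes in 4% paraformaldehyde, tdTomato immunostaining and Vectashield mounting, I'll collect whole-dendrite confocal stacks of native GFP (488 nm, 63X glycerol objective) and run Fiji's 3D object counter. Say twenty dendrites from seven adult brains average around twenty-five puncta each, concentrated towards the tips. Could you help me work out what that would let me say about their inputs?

The object counter responds to any patch of green above threshold, so I first ask what else could make one. Tracheae and fixed tissue can autofluoresce, and tdTomato is weakly excited at 488 nm. However, a normal GFP emission window excludes nearly all tdTomato light, and any leakage would trace the whole arbour. Autofluorescence would have no reason to follow one labelled cell's tips. Neither is a likely source of this pattern, and native GFP should survive such brief fixation.

Next I wonder whether the tagged receptor forms clusters away from synapses, particularly if overexpressed. Without synaptic targeting, I would expect diffuse membrane signal or aggregates in the soma and along the main branches. A consistent distal concentration across seven brains argues against that, especially since the glutamatergic input from Mi9 is known to contact T4 dendritic tips. The brief pupal heat shock is long past by adulthood.

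Could the optics hide puncta? Resolution is roughly 0.25 µm laterally and 0.7 µm axially, while the arbour spans something like 10 µm. Twenty-five spots should mostly be separable even when concentrated distally. A few will merge or fall below threshold, causing a modest undercount without creating the asymmetry. A couple of dozen is also about the scale expected for Mi9 contacts on one T4 cell.

I would therefore say that each T4 dendrite carries around twenty-five GluClα clusters, a reasonable approximate count of its GluClα-containing glutamatergic synapses, and that this input is concentrated at the tips. Since GluClα forms a glutamate-gated chloride channel, the input is probably inhibitory, and its position fits Mi9. I would describe the puncta as putative postsynaptic sites, because the images alone do not identify the partners, count presynaptic neurons or measure synaptic strength.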